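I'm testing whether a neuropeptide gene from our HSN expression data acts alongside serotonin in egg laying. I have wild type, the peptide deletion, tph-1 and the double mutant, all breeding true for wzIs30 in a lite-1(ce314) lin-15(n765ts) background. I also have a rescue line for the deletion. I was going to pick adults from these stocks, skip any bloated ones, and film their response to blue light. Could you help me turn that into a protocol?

The most important change is to film cross progeny carrying one copy of wzIs30. Your stocks have two, which makes the HSNs develop abnormally in some animals. That should reduce laying just as a missing transmitter would. Your wild type controls for this only if the mutants are equally prone to damage, which you cannot assume. Skipping bloated worms is also risky, because the mutations themselves may cause egg retention and you would be selecting unrepresentative animals.

1. Build a partner for each stock that lacks wzIs30 but is otherwise identical, and genotype both. Retain homozygous lite-1(ce314), which removes blue-light avoidance, and lin-15(n765ts), which the transgene rescues.
2. Mate males from each wzIs30 stock to hermaphrodites of its partner. Treat the wild type and rescue line this way too.
3. Pick YFP-positive late L4 hermaphrodites. Only the father supplies YFP, so these are cross progeny, heterozygous for the insertion and still homozygous for your mutations. Confirm that the rescue animals carry their construct.
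4. Give them all-trans retinal for 24 hours, keeping siblings without retinal as controls.
5. Film about 20 animals per group during 60 seconds of blue light. Report egg counts, latency and the fraction that never respond.
6. Use YFP to inspect HSN cell bodies, processes and vulval synapses in all five genotypes. Heterozygotes normally look healthy, but if a mutant's neurons remain abnormal, you cannot assign its deficit to signaling alone.
7. Set up new matings for every repeat, because selfing brings homozygotes back.

Pay particular attention to the double mutant. Evoked laying survives serotonin loss essentially intact, so redundancy may conceal a contribution until both signals are gone.

The evidence for the developmental damage is qualitative. To see how much it affects your strains, compare morphology and baseline egg retention with one and two copies.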